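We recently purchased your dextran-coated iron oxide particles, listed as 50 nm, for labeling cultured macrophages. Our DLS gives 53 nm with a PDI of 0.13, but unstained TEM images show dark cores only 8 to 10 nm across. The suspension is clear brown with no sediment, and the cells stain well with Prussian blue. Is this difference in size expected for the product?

Yes, that difference is expected for dextran-coated iron oxide, because the two methods measure different things:

1. Unstained TEM shows the electron-dense iron oxide cores, which are your 8 to 10 nm features. Dextran gives very little contrast and collapses on drying.
2. DLS measures the hydrodynamic diameter of the whole particle, including the hydrated dextran, which may enclose several cores. It also weights larger particles more heavily.

Your 53 nm result agrees well with the listed 50 nm, and a PDI of 0.13 indicates a fairly narrow distribution. The clear brown suspension and good Prussian blue staining are what you should see with well-dispersed particles that macrophages are taking up, so you can continue with your current protocol.

For publication, report the core and hydrodynamic diameters separately, along with the medium used for DLS. If you'd like to see the coating, negative staining may reveal it as a pale halo around the cores.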